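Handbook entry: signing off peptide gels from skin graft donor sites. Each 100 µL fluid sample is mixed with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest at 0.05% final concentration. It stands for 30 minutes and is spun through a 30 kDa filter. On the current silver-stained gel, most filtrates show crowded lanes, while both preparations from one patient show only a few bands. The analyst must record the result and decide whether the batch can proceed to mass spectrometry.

1. Read the buffer record first. A sparse lane calls for re-extraction when fluid was filtered in urea alone, which recovers peptides poorly. This batch contained RapiGest before the spin, so that concern does not apply and the batch can proceed.
2. Record that this patient's filtrate has fewer stainable bands than the others. The comparison is fair because input volume and extraction were the same throughout.
3. Add 5 µL of 10% formic acid to 80 µL of each existing filtrate, then desalt on StageTips. Acid helps the peptides bind while urea and salts wash away.
4. Run LC-MS/MS without digestion, so that the peptides keep the ends they had in the wound.
5. Search with nonspecific cleavage at a 1% false discovery rate, allowing methionine oxidation and deamidation. No single enzyme rule describes endogenous peptides.
6. Inject both of this patient's preparations more than once before listing any peptide as undetected. Filtrates that look alike on a gel can still give quite different identification lists.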